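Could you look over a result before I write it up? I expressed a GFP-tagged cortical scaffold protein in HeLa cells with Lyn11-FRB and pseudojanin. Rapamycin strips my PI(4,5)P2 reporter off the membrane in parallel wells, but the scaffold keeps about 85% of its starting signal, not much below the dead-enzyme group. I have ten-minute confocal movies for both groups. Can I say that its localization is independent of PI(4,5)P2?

First find out whether Lyn11-FRB displaced your scaffold before you added rapamycin. Both groups carry that anchor, and scaling each cell to its starting signal erases any earlier loss.

Image the scaffold alone, with the anchor, and with the whole system, plus free EGFP separately. Match expression, total DNA and timing, and leave out lipid reporters. From mean membrane (M) and cytosolic (C) intensities, calculate L = 100 × M/(M + C), and compare the unnormalized values. Complete release would leave 100 × L(EGFP)/L(baseline) percent, so your 85% could represent nearly everything available to lose.

If the anchor lowers L, try less of it, confirming that localization recovers and the reporter still responds.

Then test without the anchor. Express the scaffold for about 14 hours with constitutively active 5-phosphatase IV, with inactive enzyme, or alone. In parallel wells, a PI(4,5)P2 reporter should leave the membrane while a phosphatidylserine reporter stays. Loss only with active enzyme supports dependence, possibly indirect.

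Evidence for anchor interference is limited to one protein, so let your own baselines decide.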